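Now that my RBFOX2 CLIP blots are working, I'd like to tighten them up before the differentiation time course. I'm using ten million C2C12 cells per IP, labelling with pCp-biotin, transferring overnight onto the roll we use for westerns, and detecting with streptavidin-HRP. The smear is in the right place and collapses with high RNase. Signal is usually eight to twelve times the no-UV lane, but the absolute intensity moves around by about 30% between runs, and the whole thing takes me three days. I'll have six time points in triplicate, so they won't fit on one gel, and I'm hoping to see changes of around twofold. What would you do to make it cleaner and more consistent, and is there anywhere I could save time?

Your blots are working well. A 30% drift between runs is normal for HRP detection, and with normalisation, triplicates should resolve twofold changes.

- Run one complete time course per gel, with a no-UV control and an aliquot of one pooled, crosslinked reference. Express everything relative to that reference.
- Divide each smear by the RBFOX2 recovered in that IP, measured by western on about 10%, because its abundance may change during differentiation.
- Match lysates by total protein, since cell counts mislead once myoblasts fuse. Keep the RNase ratio, digestion time and UV dose fixed.
- Check linearity once with a twofold dilution series, and quantify the same region from unsaturated digital exposures.
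- Check what the roll is. Nitrocellulose is preferable because it lets most free RNA through, so compare it side by side if yours is PVDF. Your no-UV background is normal, but nitrocellulose products differ in how much non-crosslinked RNA they retain, so use one product for the whole series.

To save time, freeze crosslinked pellets at −80°C and process each replicate together, coupling the beads in advance. Try a two-hour cold wet transfer, at about 30 V in a NuPAGE-style module, against your overnight one. If you have a near-infrared imager, fluorescent streptavidin gives a wider linear range and lets you detect RBFOX2 in the other channel. The shorter transfer could bring you down to two days, but settle any changes before starting the series.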